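Skimming, I would take equal oxygen readings at two near-infrared probe spacings as proof that fat over a muscle doesn't matter. In fact both spacings sample the fat, so both probably understate how far muscle oxygen drops during exercise.

Yeast assays have a comparable trap. Clear zones, death stains and colony counts can unanimously say that a toxin does nothing while the cells are elongating, since none measures shape. Counting tests overstates the evidence when they have one blind spot.

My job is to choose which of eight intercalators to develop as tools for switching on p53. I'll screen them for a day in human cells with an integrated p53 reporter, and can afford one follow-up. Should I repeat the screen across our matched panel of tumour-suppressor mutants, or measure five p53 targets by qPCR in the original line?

I want whichever option could contradict a false hit. Reporter and qPCR both look through chromatin, as both spacings look through fat. Five transcripts resemble three yeast scores, except that my shared error would be a false yes, and I'd develop the wrong compound.

Intercalators that unsettle nucleosomes, such as doxorubicin, can light the reporter with no p53 present, probably by making promoters accessible. At least one also induces endogenous targets, so agreement would settle nothing. Experience differs among labs, which means checking all eight.

I'll take the panel, making sure that it includes a verified p53 knockout. I'll add bleomycin, which damages DNA without histone eviction and should fail in that line. I'll compare both fold and absolute increases per cell, because knockout can lower the baseline several hundredfold, and advance compounds whose induction disappears without p53.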